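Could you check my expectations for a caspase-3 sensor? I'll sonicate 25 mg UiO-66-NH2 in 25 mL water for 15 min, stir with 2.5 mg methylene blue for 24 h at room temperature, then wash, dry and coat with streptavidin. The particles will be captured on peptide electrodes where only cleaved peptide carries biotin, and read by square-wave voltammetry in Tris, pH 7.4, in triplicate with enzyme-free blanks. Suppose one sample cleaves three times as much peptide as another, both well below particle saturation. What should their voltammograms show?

UiO-66-NH2 is a porous framework held together by strong zirconium–carboxylate bonds, and it takes up methylene blue by adsorption. Each captured particle brings many dye molecules to the electrode, where the accessible ones undergo two-electron reduction to leucomethylene blue. Below saturation, particle capture scales with biotin coverage, so current scales with the amount of cleaved peptide.

Could loading damage the carrier? That would require conditions that attack its metal–linker bonds, such as strong alkali or concentrated phosphate. Brief sonication and a day in room-temperature water with roughly 0.3 mM dye are mild for this material, so its shape and crystallinity should survive. Both samples also receive the same particle preparation, so the dye content per particle cancels from their ratio.

You should see a methylene blue peak at the same potential in both voltammograms, roughly −0.25 to −0.3 V versus Ag/AgCl at pH 7.4, with similar widths. The sample that cleaves three times as much peptide should give about three times the blank-subtracted peak current, within the scatter of your triplicates. Enzyme-free blanks should show only a small peak from nonspecifically retained particles, which makes the raw ratio somewhat less than three. For illustration, with a blank of 0.2 µA and a lower sample of 1.2 µA, you would expect the higher one near 3.2 µA.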